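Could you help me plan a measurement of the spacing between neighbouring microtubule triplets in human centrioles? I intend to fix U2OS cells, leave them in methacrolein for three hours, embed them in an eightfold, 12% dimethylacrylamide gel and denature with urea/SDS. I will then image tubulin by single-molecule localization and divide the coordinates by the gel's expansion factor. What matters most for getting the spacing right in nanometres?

Change the anchoring first. With that gel and denaturation, centrioles in some cultured human cells expand only about fivefold after three hours in methacrolein. Dividing by eight would understate your spacing, however precise the localizations.

Anchor separately, before gelation, in 0.1% methacrolein at 37 °C for 7–10 minutes. Because denaturation also affects size, measure about 20 end-on distal acetylated-tubulin rings and divide by the gel's factor. Begin collecting triplet coordinates once that diameter comes out near the reference of 193 nm.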